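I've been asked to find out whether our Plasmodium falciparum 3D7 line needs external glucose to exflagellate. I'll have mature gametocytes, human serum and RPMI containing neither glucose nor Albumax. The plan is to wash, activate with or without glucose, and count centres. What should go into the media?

Most people would drop the serum, since it carries glucose. In NF54, that makes exflagellation erratic even with glucose supplied, while the usual 10% hides the requirement altogether. At 0.1%, NF54 responds fully with glucose and not at all without it. Our 3D7 may do likewise.

I'll put 10 µL serum per 10 mL into all washes and activation media. I'll accept that level if the glucose arm matches a reference with glucose and 10% serum, and the deprived arm gives no centres. Otherwise, I'll titrate the serum.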